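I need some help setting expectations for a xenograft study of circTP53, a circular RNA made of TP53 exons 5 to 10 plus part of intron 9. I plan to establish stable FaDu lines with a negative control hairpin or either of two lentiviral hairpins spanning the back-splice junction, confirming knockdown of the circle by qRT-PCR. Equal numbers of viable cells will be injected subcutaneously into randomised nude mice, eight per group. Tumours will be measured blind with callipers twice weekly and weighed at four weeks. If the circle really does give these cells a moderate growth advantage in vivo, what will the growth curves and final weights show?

The circle shares its exons with linear TP53, and FaDu expresses mutant p53, so losing the linear message could itself affect growth. However, your hairpins span the back-splice junction, which the linear transcript lacks. With the junction near the middle of the guide, linear RNA offers only about half the match in one stretch, too little for efficient cleavage. Meaningful depletion is therefore unlikely, and a linear-specific primer pair in your planned qRT-PCR will readily document that.

If knockdown is good and the circle confers a moderate advantage, both knockdown lines should form tumours but grow more slowly than the control. The curves will probably overlap for the first week or two, when callipers are imprecise, and then separate progressively. At four weeks, both knockdown groups should have lower mean volumes and weights, perhaps by roughly 30 to 50%, with some overlap between individual tumours. Eight mice per group should reveal the upper end of that range, while the lower end may be statistically borderline. Agreement between the two hairpins would support a growth-promoting role for circTP53.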